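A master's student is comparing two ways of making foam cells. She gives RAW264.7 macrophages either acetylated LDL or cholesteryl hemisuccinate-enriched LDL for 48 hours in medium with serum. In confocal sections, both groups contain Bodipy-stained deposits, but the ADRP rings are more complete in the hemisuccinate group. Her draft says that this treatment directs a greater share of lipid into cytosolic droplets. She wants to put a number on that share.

**1. How do images like hers arise?**

LDL enters endolysosomes, where its cholesteryl esters are normally hydrolyzed. The cholesterol is then re-esterified and stored in ADRP-coated droplets, as happens with acetylated LDL. Hemisuccinate loading appears to leave most lipid in endolysosomes, yet ADRP can surround those deposits even more completely than it does real droplets. Nobody knows whether it sits on the endolysosome or on unresolved neighbors. Her better rings therefore do not establish more droplet storage.

**2. How should she obtain the number?**

She must look for a lysosomal membrane on the ringed deposits themselves. She repeats both loadings, adds native LDL as a baseline, and tracks viability because the hemiester is toxic. Serum stays in to prevent heavy loading by native LDL.

After co-staining Bodipy, ADRP and LAMP-2, she draws a line across each deposit in one optical section. LAMP-2 peaks on both sides of the lipid mean an endolysosome, even with ADRP present. Her threshold should leave the acetylated LDL droplets negative.

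For each cell, droplet share equals the volume of ADRP-positive deposits lacking LAMP-2 rings divided by all Bodipy volume. She calculates LAMP-2-only, double-positive and unresolved shares separately. Until then, her draft should say "ADRP-decorated neutral lipid structures," leaving the compartment open while noting that endolysosomes are likely.

**3. What would make the result trustworthy?**

Results differ among labs, and the supporting work used one line, high doses and separate stains, so she needs her own confirmation. In electron micrographs, loaded endolysosomes have a bilayer around dense material, while droplets have a monolayer. In mass spectra, the cholesteryl linoleate-to-oleate ratio should stay nearer her input LDL if lipid is trapped and fall well below one in the droplet control. Finally, trapped deposits should survive 96 hours without particles. Large size is only suggestive.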